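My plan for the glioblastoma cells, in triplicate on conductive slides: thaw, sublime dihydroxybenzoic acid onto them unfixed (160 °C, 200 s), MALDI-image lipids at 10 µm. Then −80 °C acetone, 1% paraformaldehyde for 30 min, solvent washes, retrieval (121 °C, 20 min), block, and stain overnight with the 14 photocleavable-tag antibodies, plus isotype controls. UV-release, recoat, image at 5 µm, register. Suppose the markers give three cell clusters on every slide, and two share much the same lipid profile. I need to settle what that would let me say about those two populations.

The first question is whether processing could create the marker split. Laser exposure, solvents and retrieval can reduce antigen signal, but would mostly make cells generally brighter or dimmer. They are unlikely to produce the same distinct marker combinations on every slide. Clusters defined by particular markers above isotype background are therefore credible.

The second is whether the lipid measurement could hide a difference. Lipids are imaged before fixation and washing, so those steps cannot erase it. Pixels of 10 µm can mix touching cells, but mixing would have to be extensive to make distinct profiles converge. Similarity among well-separated cells, together with a distinguishable third cluster, would make that explanation unlikely. Coverage is the more relevant limit, because this method favours abundant, readily ionised lipids and does not separate most isomers.

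The result would support two reproducible, marker-defined populations with similar profiles among the lipids detected under these conditions. The antibodies resolve a distinction that this lipid measurement does not, and there is no reason to merge the clusters. It would not establish identical lipidomes, shared metabolism or common lineage, or decide whether they are stable cell types or interconverting states.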